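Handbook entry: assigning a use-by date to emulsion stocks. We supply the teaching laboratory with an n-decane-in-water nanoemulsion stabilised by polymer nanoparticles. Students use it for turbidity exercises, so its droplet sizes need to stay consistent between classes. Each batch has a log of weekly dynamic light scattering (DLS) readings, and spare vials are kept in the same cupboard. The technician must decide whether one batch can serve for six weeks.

Most people would first compare the earliest and latest z-averages and approve the stock if they matched. However, decane dissolves slightly in water, so droplets can ripen while that average barely moves. Base the date on the whole distribution.

1. Check the logged polydispersities, because a clear rise indicates broadening even when the z-average is constant.
2. Measure replicate vials by analytical centrifugation when fresh and then weekly. This sorts droplets by size before detection, whereas DLS measures them all together. Start with 1% v/v droplets, 2 mm cells and speeds stepped from 500 to 4000 rpm.
3. Overlay the volume-weighted cumulative distributions and record the mean, standard deviation and any coarse tail or second population. Give width the most attention, because it may show ageing before the mean does.
4. Set the date before these changes exceed replicate scatter, so that it reflects all the droplets.

The evidence for hidden growth comes from a few related copolymer-stabilised emulsions, so let these measurements establish whether this stock behaves likewise.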